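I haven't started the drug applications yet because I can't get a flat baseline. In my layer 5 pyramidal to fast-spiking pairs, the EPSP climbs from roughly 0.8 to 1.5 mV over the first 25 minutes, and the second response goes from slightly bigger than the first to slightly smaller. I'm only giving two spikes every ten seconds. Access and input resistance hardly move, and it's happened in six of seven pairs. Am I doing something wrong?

Probably not. At these synapses, at least in rat layer 5A, presynaptic dialysis can raise release probability even with good internal, enlarging the EPSP and lowering the paired-pulse ratio. Your stimulation is unlikely to cause it.

It should level off, so wait 30 minutes from presynaptic break-in, then confirm that 50 to 100 sweeps are flat before adding drug. Interleave time-matched vehicle controls, since this run-up could hide a substantial depression. Report early and plateau values separately, as the early facilitation probably better reflects the intact synapse.

Overlay early and late presynaptic spikes. If they broaden or the cell depolarises, make fresh potassium gluconate internal with 4 mM MgATP, 0.3 mM GTP, 10 mM phosphocreatine and 0.2 mM EGTA. Also check bath temperature and give slices 20 minutes in the chamber, especially if your holding solution has less calcium.

To confirm the source, hold the interneuron for 45 minutes, then patch a fresh connected pyramidal cell. That should restart the climb, whereas replacing the interneuron shouldn't. A flat baseline with cell-attached presynaptic firing also implicates dialysis. To preserve facilitation, try finer presynaptic pipettes or perforated patch.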